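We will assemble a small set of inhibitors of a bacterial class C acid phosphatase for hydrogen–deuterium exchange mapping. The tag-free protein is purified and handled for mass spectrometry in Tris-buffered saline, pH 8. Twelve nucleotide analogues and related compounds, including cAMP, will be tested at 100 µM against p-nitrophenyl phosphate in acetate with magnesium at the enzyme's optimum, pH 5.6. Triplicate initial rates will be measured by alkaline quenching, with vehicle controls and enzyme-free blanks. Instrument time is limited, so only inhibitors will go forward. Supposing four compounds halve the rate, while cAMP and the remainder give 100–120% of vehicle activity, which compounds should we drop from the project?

The blanks cover spontaneous hydrolysis, alkaline quenching equalises the nitrophenol colour, and triplicate initial rates should distinguish a halving from noise. So I would believe the rates. What matters is whether they predict occupancy in your exchange experiment.

This enzyme can act on the compounds you are screening. Class C acid phosphatases hydrolyse nucleoside monophosphates, so a good substrate can halve nitrophenol release simply by competing. At the much higher enzyme concentration used for exchange, that apparent inhibitor could be consumed before or during labelling. Any of your four hits with a cleavable phosphate monoester carries that risk.

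The negatives are also ambiguous. Catalysis passes through a phosphorylated enzyme, and a nucleoside, whether added or released by hydrolysis, may accept that phosphate and sustain or speed nitrophenol release. Activity of 100 to 120% therefore need not mean no binding, although the excess could just be scatter. cAMP has no phosphate monoester, so it could be a usefully stable ligand, yet be outcompeted by your reporter substrate.

Then there is the move from pH 5.6 to pH 8. It changes the protonation of phosphate monoesters and active-site residues, and may change which catalytic step limits turnover. A compound that looks inert at the optimum could inhibit in your mass spectrometry buffer, and the reverse could happen too.

I would drop none on this screen alone. I cannot predict that cAMP will become a hit, but I am fairly confident that the ranking is unsafe to transfer. Repeat all twelve in the pH 8 exchange buffer, with matched magnesium and substrate near or below its Km, using more enzyme if needed. Then check that the resulting hits remain intact at the protein concentration and duration used for labelling. Take forward those that both inhibit and survive.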